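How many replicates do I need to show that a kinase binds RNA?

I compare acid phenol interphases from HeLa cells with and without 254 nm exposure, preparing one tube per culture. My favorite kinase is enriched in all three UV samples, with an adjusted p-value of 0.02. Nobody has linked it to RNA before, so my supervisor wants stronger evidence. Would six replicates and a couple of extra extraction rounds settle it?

Neither would settle it. Once UV has created RNA-protein complexes in a tube, more uncrosslinked protein ends up at that tube's interphase too. A control in another tube misses this extra background. Replicates measure the bias more precisely, and even a repeatedly extracted interphase can be mostly free protein. For now, your kinase is a UV-enriched candidate.

Spend the effort on a shared extraction and an RNase test instead.

Start with SILAC-labeled cultures, expose just one to UV, and **mix them equally before extraction**. This gives free kinase from either culture the same chance of recovery.

For cleanup, avoid plain methanol precipitation, which collects free protein as well. Emulsify your guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and perform at least five cycles of gentle inversion and one-minute rests. Vortex, spin down, and wash with 95% methanol. Remove DNA and precipitate again. Optimize for good RNA recovery with little RNase-insensitive protein, and save some material undigested.

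With CL as the irradiated channel and nCL as the control, bound over free is S/N = (CL − nCL)/(2 × nCL). The bound share of recovered kinase is (CL − nCL)/(CL + nCL), so threefold enrichment means half is bound. That is not cellular occupancy. Summing CL − nCL over all proteins and dividing by total intensity gives purity, which can reach around 90%.

See where the kinase falls among known binders in both abundance and S/N. Be skeptical if it is scarce or scores under 1. Comparing treatments requires a score over 3.

Finally, **look for an RNase-dependent gel shift before claiming binding**. Blot equal saved aliquots with and without RNase. The normal-sized band should intensify, with S/N = (treated − untreated)/untreated. Run no-UV material, probe nucleolin (positive) and β-tubulin (negative), and stain RNA to verify digestion. If nothing changes, binding is unproven, and a different in-cell assay is needed because poor crosslinkers can be missed.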